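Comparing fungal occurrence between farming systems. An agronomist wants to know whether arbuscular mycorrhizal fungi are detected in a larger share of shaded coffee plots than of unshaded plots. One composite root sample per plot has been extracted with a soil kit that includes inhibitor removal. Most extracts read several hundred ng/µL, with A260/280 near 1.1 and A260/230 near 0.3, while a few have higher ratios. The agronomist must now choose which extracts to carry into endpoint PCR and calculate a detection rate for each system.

Carry every extract into PCR, whatever its ratios. Such kit preparations can amplify because ultraviolet-absorbing contaminants need not inhibit polymerase after dilution, and the short, multicopy target requires little DNA. Excluding them would shrink the survey and could bias it if root phenolics differ with shade.

Dilute each by its reading divided by 20, even though that reading is probably inflated. Amplify 2 µL in 25 µL with AMV4.5NF and AMDGR, and score a distinct band near 300 bp as a detection when the no-template control is blank.

Retest negatives with more and less template and with a spike of amplifiable DNA. If the spike works but the sample alone never does, record the plot as not detected. If the spike remains suppressed, the plot is unresolved and needs cleanup or re-extraction.

For each system, divide detections by the number of plots with interpretable results, and report unresolved plots separately. These rates do not measure abundance. Supporting evidence is limited and does not cover weak colonisation, so check some negative roots by staining, and sequence representative bands.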